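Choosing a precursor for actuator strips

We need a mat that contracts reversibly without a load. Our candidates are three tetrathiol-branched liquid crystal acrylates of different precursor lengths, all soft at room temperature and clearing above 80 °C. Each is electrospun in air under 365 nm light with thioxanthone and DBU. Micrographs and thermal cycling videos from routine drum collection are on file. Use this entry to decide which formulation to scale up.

1. Settle curing before ranking strains, because undercured fibers fuse and relax, making a good formulation look poor.
2. Respin with the drum surface warmed to about 50 °C. Although a cool drum slows flow, warmth apparently helps more by hastening the gelation that locks in alignment.
3. Include unheated partners, since support for heating is thin and the optimum is unknown.
4. Wash in dichloromethane to remove uncrosslinked material, then check shape by electron microscopy and alignment by polarized microscopy. Either can fail alone.
5. Rank load-free strains using the better collection condition.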